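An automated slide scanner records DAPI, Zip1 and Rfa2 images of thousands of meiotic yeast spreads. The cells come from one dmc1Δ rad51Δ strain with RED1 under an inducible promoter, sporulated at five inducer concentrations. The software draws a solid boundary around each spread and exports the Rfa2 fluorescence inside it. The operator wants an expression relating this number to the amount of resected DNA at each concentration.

Start from what emits light. With N resected ends of mean length L, brightness k per nucleotide, area A and background b per pixel, the total is approximately

T = kNL + C + Ab.

C represents large RPA clumps in DAPI-poor regions. These persist in rad50S cells, where breaks form but L is essentially zero, and they become commoner as Red1 falls. Subtracting Ab therefore leaves an error that varies with induction.

Removing C requires spatial information. In Zip1-positive prophase nuclei, mask chromatin with its holes unfilled. Exclude large, DAPI-poor objects, applying blind the cutoffs chosen from rad50S spreads across the same concentrations. Keep the affected nuclei and report their frequency. For the retained pixels,

S = T(retained) − A(retained) × b ≈ kNL.

This approximation is unvalidated, so trust it only if S approaches baseline in rad50S and trends withstand changed cutoffs. Estimate contamination as C/(T − Ab), with C background-subtracted.

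Finally, S cannot separate N from L. Assess tract length by hotspot Southern blot and measure break levels separately.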